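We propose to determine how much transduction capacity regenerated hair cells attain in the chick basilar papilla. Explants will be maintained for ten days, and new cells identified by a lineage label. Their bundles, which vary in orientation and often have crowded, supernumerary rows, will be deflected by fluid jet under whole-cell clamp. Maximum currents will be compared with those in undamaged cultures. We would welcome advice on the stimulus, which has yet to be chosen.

Your comparison requires a full response from both orderly and disorderly structures. In a disorderly one, force may be shared so unevenly that damage begins before the last elements are engaged, leaving no setting at which a simple stimulus reveals the total.

Malformed mouse inner hair cell bundles present this difficulty. A stronger sinusoid can separate their rows before all the channels are recruited, probably because some rows are underdriven. Whether regenerated chick bundles do likewise needs testing, but if so you would understate recovery.

I suggest aligning the jet with each bundle's axis and capping the sinusoid below the drive that separates rows in pilots. Specify two identical bursts with an intervening offset toward the tallest row, since this can recover current harmlessly in the mouse cells. Provisional settings are five cycles at 50 Hz and a 100 ms offset, raised cautiously from a quarter of peak drive. Use the same timing in both groups, and include pairs with no offset.

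Report both responses and the ratio of second to first. An offset-dependent ratio above one would indicate capacity that the sinusoid overlooks. Base recovery on the largest reproducible current, and label unsaturated responses as lower bounds.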